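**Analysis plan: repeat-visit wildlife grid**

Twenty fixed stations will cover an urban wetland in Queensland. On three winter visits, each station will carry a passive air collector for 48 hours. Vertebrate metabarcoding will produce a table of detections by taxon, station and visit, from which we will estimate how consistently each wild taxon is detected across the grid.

Detections will come from dry cotton gauze (7.5 × 7.5 cm, on steel rings) extracted with DNeasy Blood & Tissue, merging separate Mamm02 and V12S-U results. Smaller, differently mounted paraffin gauze roughly halves the taxa recovered in such winter wetland sampling, even with its best kit, Zymo Quick-DNA. We expect the same on this grid and will pilot both together beforehand. Cotton keeps almost none of its margin when extracted with Zymo, so kit substitutions are excluded. All twenty stations will use cotton with Blood & Tissue on every visit.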